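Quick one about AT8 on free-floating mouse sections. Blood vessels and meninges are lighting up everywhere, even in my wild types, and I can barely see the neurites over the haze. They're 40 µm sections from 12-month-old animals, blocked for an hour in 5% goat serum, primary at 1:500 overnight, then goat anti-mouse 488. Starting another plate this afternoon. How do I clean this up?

Your anti-mouse secondary is almost certainly binding endogenous mouse IgG. For this afternoon:

1. After the serum block, add unconjugated anti-mouse Fab fragments at about 40 µg/ml for two hours at room temperature, then wash well. A mouse-on-mouse kit also works.
2. Use an IgG1-specific secondary if available, since AT8 is IgG1.
3. Wash four times for 15 minutes in TBS with 0.1% Triton after each antibody.
4. Include secondary-only and no-antibody wells. Vessels in just the first confirm IgG. Glow in both means autofluorescence, so use TrueBlack for lipofuscin or move to 647.

If background persists, biotinylated AT8 with fluorescent streptavidin bypasses the secondary entirely (block endogenous biotin first). For future animals, perfuse with PBS until the liver clears before fixing.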